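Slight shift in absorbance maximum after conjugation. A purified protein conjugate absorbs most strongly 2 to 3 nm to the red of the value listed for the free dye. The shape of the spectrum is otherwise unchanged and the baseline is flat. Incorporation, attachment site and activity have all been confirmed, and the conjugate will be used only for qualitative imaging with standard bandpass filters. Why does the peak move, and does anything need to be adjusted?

Nothing needs adjusting. A red shift of 2 to 3 nm is normal when a dye is attached to a protein.

The peak moves because the dye now sits partly against the protein surface instead of being surrounded by water. The different polarity and polarizability there slightly narrow the energy gap between its ground and excited states, so it absorbs at a slightly longer wavelength. Listed values may also have been measured in another solvent, and spectrophotometers can differ by a nanometer or so. Dye stacking or protein aggregation would typically show up as a stronger shoulder on the blue side or a sloping baseline, and you have neither.

Standard bandpass filters are tens of nanometers wide, so use the usual filter set and exposure settings. When calculating the degree of labeling for future batches, read the absorbance at the observed maximum and use the published extinction coefficient. Record that maximum as your reference for this conjugate, and go ahead with the imaging.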